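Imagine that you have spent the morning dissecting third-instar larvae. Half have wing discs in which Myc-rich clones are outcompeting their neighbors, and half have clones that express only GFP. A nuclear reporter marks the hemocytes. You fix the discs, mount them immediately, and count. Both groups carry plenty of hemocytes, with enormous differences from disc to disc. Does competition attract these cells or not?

You cannot tell yet, because loosely stuck hemocytes swamp the recruited ones, which seem to hold tighter. Washing selects between them. Start with three or four gently rotated 10-minute washes, since rough washing strips both kinds. Controls will lose more, and that difference in retention is exactly what you are measuring. Labs have had mixed results, so test it yourself: count both groups after zero through five washes, find where controls settle low while a known recruiting condition keeps cells, and use that setting unchanged on fresh discs.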